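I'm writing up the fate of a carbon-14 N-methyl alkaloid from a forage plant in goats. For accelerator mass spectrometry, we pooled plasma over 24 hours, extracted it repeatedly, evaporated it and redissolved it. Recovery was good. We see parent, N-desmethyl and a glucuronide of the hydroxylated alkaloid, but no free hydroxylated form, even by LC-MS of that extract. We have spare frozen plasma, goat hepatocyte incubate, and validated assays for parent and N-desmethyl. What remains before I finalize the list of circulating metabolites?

The essential job is to examine plasma that has barely been handled. An N-hydroxymethyl metabolite can lose formaldehyde during workup and join your N-desmethyl peak. Recovery can remain good, and LC-MS of the same extract inherits the error. The glucuronide is a further reason to look, although it does not prove that its precursor circulates.

1. Set aside unpooled, untouched tubes covering the 24 hours.

2. Write down every metabolite known from incubations or animals, together with its likely breakdown products.

3. Thaw the tubes, perform one cold protein precipitation without drying, and inject promptly on high-resolution LC-MS next to the fully processed extract. Search for every candidate, including shifts from parent of +15.995 Da and −14.016 Da. Verify hits by retention time and fragmentation. This step matters most.

4. Divide each metabolite's signal by the parent's in both preparations. Disappearance after full processing indicates an artifact. To test conversion, add your incubate to blank goat plasma, run both procedures, and see whether N-desmethyl rises as the hydroxylated form falls.

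5. Divide the validated assay's area under the concentration-time curve by the radioprofile's over the same 24 hours, separately for parent and N-desmethyl. A distinctly lower ratio for N-desmethyl suggests an inflated radioactive peak. Similar ratios cannot exclude conversion that is small or affects both methods.

6. If the hydroxylated form appears only in fresh tubes, call it circulating but unquantified, and note that the N-desmethyl figure may include it. LC-MS responses differ between compounds, so a concentration requires a calibrated assay with stability controls.

The evidence for this problem rests on a single drug and does not establish which step causes it or how much is lost, so let your own comparison decide. Meanwhile, your draft should say only "not detected in processed extracts."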